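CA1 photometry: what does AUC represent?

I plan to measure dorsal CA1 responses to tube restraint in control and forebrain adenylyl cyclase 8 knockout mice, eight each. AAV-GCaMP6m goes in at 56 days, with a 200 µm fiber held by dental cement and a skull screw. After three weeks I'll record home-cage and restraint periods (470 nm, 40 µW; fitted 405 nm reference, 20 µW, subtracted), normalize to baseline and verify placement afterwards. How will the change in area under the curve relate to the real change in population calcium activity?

Calcium entering expressing cells binds GCaMP6m, and the fiber collects a weighted sum of fluorescence from nearby somata and processes. Distant cells and fast spike timing are lost, and intense bursts are compressed, but more calcium generally gives more light.

On its way out, that light can be altered by movement or blood absorption, both relevant during restraint. A cemented, screw-anchored implant and the 405 nm reference should remove most motion error. Blood correction is less exact because absorption differs between wavelengths, so a very small, slow shift deserves caution, but the residue is unlikely to dominate clear calcium transients.

Next, bleaching or reference fitting could remove real signal. These modest powers limit bleaching, and 405 nm fluorescence is only weakly calcium-dependent, so subtraction should preserve transients. A whole-session fit can absorb part of a sustained shift, which can be checked against a fit to the home-cage period alone.

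Finally, normalization largely cancels differences in expression and optical coupling, while discarding absolute resting calcium. Background fluorescence dilutes the fractional change, but would distort the genotype comparison only if its share differed substantially between groups, and nothing here suggests that.

The change in AUC, compared over equal durations, should therefore follow the direction and approximate relative size of the real change in local population calcium activity. It is a reasonable measure of each genotype's response relative to its own baseline, although it does not convert one-for-one into calcium concentration or spikes, or distinguish more active cells from more activity per cell.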